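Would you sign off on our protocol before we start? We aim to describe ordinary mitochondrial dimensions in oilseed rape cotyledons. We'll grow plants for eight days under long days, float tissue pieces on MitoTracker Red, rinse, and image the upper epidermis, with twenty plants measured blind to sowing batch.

Not yet, because all your tissue meets a probe while alive. Probes can change what they report, even when the data look flawless. Recording pipettes, for instance, can miss connections between neurons, possibly because spilled solution silences them first.

Here the stain could reshape the mitochondria. In Arabidopsis, MitoTracker Red can make them look larger and longer than protein markers do, for uncertain reasons. Rape may share this, in which case you would overstate their ordinary size.

Get your baseline from unstained plants carrying a matrix fluorescent protein. If you still want the dye, compare stained and mock-stained reporter tissue in the reporter channel, matching solvent, rinsing and time under the coverslip. Adopt it only if the confidence interval excludes a difference that would alter your description.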